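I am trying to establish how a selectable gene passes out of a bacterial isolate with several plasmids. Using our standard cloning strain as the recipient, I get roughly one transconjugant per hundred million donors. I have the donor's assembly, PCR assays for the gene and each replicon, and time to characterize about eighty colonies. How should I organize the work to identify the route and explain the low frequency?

Divide those eighty colonies among three counterselectable recipients from different lineages. At your frequency, the colonies may hold rearranged plasmids, and the recipient can govern which kinds turn up. One strain can make a route look exclusive however deeply you sample it, and even recA⁻ laboratory E. coli strains are not necessarily interchangeable.

Grow about four donor cultures and use each for all three recipients in parallel. Run every PCR on roughly 26 colonies per recipient, covering all matings. Experience elsewhere is mixed, so see for yourself whether the distributions differ, and do not read them as natural rates. Resolve each class against your assembly with long reads.

To explain the frequency, transform each product into a single plasmid-free background and re-mate into both a common recipient and the one it came from. A large increase suggests that efficient conjugation follows an infrequent rearrangement. Estimate the rearrangement frequency as your first-round frequency divided by the conjugative plasmid's own transfer frequency.

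Finally, test the original gene-bearing plasmid alone, with the suspected helper, and with a transfer-defective version. Transfer only with the intact helper shows dependence. State detection limits wherever nothing grows.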